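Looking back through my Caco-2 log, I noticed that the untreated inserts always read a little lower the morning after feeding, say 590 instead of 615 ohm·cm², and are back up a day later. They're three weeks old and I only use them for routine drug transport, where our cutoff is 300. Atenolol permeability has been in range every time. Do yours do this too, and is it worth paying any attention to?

That small dip is normal for Caco-2, and I wouldn't change anything. Going from 615 to 590 ohm·cm² is about 4%, which is within ordinary TEER measurement variation. You're at roughly twice your cutoff, the values recover, and your atenolol results independently show that the paracellular barrier is doing what your transport assay needs.

Since it follows feeding consistently, it probably reflects the feeding cycle itself. Fresh medium changes the pH, nutrients and serum factors, and the exchange disturbs the monolayer slightly, all of which can nudge resistance. Working out which is responsible wouldn't alter how you use the inserts, so it isn't worth an experiment.

The one useful habit is to keep the interval between feeding and transport studies the same, and take your qualifying TEER at a consistent temperature. The morning after feeding is perfectly fine. I'd only look closer if the dips grew to around 15 to 20% and stopped recovering, the baseline slid over successive passages, or atenolol permeability began creeping up. With the numbers you have, carry on using them as usual.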